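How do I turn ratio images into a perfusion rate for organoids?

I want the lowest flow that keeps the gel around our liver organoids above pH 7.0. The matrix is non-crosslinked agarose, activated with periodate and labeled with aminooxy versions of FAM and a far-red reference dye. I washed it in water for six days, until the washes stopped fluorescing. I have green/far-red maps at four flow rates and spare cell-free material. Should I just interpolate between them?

Six days of water washing is the detail to address first. Agarose can retain unbound dye for weeks despite clean washes, and half or more of your signal could be mobile. If perfusion removes your two dyes at different rates, their ratio changes without any pH change, and interpolation gives the wrong flow.

Purify the cell-free material, setting some aside as a positive control. These volumes suit 150 mg dry agarose, or about 10 g of 1.5% gel. Scale by dry mass, keep light out and use solvent-resistant filters.

1. Filter, then rinse with 100 mL water, 150 mL acetone and 5 mL DMSO.
2. Allow about 90 minutes in 20 mL DMSO, making sure everything dissolves.
3. Add acetone until no further dense solid forms.
4. Collect it by filtration, rinse with 100 mL acetone and leave it overnight in 200 mL acetone.
5. Filter again, rinsing with 50 mL water followed by 100 mL acetone.
6. Air-dry for two days and store sealed at 4 °C.

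Keep both the dissolution and the overnight soak, since their separate contributions are unknown. The supporting evidence is thin, so verify both colors by fluorescence recovery after photobleaching.

1. Dissolve the solid in boiling water, cast a 1.5% gel and cover it with water.
2. Focus a confocal about 100 µm above the glass and record the baseline, Ipre.
3. Bleach a 10 µm spot and immediately record I₀.
4. Follow I(t) for about 500 seconds. Do several spots, extending one to 1–2 hours, and test the control too.
5. Compute R(t) = [I(t) − I₀]/[Ipre − I₀].

The plateau estimates the mobile fraction and should be indistinguishable from zero. Resistance to bleaching also suggests free dye. If either color recovers, dissolve, precipitate and soak again.

Gels already containing organoids cannot be treated this way. If the old material shows recovery, recalibrate and repeat your flow series in verified gel, then interpolate.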